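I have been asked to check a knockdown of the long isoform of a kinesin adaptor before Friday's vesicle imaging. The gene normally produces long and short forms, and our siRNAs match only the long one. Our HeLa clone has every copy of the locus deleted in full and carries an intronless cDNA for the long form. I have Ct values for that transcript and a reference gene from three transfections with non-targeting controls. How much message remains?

Do I need a short-form assay? When cells express several isoforms, an siRNA against one often nudges the others up or down, so each needs measuring. This clone, however, has lost the locus and makes only the long form from its cDNA. There is no sibling transcript to shift, and the ordinary calculation is right.

I will subtract the reference Ct from the target Ct, subtract the corresponding control difference, and report 2^(−ΔΔCt) for each siRNA with its spread across the three transfections.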